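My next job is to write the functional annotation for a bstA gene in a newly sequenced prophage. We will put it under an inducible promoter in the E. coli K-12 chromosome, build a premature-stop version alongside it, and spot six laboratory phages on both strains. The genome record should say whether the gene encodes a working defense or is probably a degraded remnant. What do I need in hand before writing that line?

The word "remnant" would rest on seeing little protection, and spots alone cannot carry that conclusion. Chromosomally induced BstA in E. coli frequently holds back phage multiplication in liquid more strongly than its spot plates suggest. I could write off a working gene, so I need both measurements for all six phages.

First I will check that induction without phage leaves growth unchanged, since sick cells could yield fewer phage without defending themselves. Then I will take three independent cultures of each strain through these steps.

1. I dilute stationary cells in LB to OD600 0.4. If the phage is lambda, P1 or phi80, I grow the cells up to that density instead, and include 0.2% maltose, 10 mM CaCl2 and 10 mM MgSO4 in both infections and lawns.
2. I induce at 37°C for 15 minutes, then add phage to 0.2 mL of cells at a final 100–1000 PFU/mL, recording the input titer.
3. I shake the tubes for 2–4 hours at 37°C, or 30°C for phi80.
4. I add 20 μL of chloroform, vortex, spin, and titer the supernatant on a susceptible host lacking the defense.
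5. I divide final titer by input titer. That ratio for the stop mutant, divided by the ratio for the intact gene, is the fold protection.

The stop mutant has to support good multiplication that has not yet leveled off. Otherwise I will change the dose or the time and repeat.

This costs one more infection and titration per sample, which is little for a record that other people will copy. If neither assay shows an effect, I will write that no defense was detected against these six phages. If the intact gene reproducibly suppresses any of them in liquid, I will annotate it as functional when induced and name the assay, however unimpressive the spots look.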